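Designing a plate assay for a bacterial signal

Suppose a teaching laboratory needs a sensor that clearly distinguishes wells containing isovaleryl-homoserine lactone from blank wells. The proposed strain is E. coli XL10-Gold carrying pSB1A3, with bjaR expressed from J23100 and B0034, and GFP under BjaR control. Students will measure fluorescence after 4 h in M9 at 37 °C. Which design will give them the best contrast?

Generous activator expression seems prudent, but surplus BjaR switches on the reporter without inducer, and this design achieves only three- to fourfold induction. Translating less BjaR improves both ends of the response. Substituting B0033 for its B0034 reduces background roughly tenfold and increases induced fluorescence roughly fourfold. In exchange, the concentration needed for half-maximal induction rises about fourfold. Where trace detection matters, the BjaR substitution S107R reverses this loss, lowering that concentration about sixfold. The class should therefore use B0033 for bjaR, with its ATG start and the reporter's translation unchanged.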